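# Drying rinsed, fragile sections for MALDI peptide imaging

When preparing tissue for MALDI imaging, people usually rinse the sections and dry them under nitrogen or in a desiccator, expecting the morphology to survive. Rinsed, unfixed planarian sections crack with either method. Supercritical CO₂ drying, more familiar from electron microscopy, minimizes the cracking. The evidence is an unquantified visual comparison, so how often sections crack and how much this helps aren't established. A plausible explanation is that supercritical drying avoids the capillary forces of evaporation, although the extra time in solvent might instead stiffen the tissue.

The effect is seen in 20 μm cryosections of gelatin-embedded *Schmidtea mediterranea* on silicon. It isn't established for other tissues, other thicknesses, ITO slides, or lipid and metabolite imaging. Conventional drying is still right for sections that stay intact with it.

For planarian sections, use the following rinse and supercritical drying.

1. Rinse for 10 s in ice-cold 150 mM ammonium acetate, then immediately for 30 s in 100% isopropanol. This removes interfering signals at m/z 1500–1600.
2. Submerge the sections in 10 ml of 100% isopropanol in the chamber of a supercritical dryer.
3. Fill slowly with bone-dry liquid CO₂ for 90 s, then at the regular rate for 30 s. Purge the isopropanol with liquid CO₂ for 4 min.
4. Hold above 1200 psi and 31 °C for 4 min. Bleed slowly to 550 psi, then vent fully and apply matrix.

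After this treatment, images at 50 μm spacing show neuropeptides localized within the cephalic ganglia of intact animals. How much peptide is lost or displaced during preparation isn't established, and delicate regenerating tissue may be lost, so a weak signal need not mean that a peptide is scarce.

Cracks could reasonably distort ion images, but whether they do at 50 μm isn't established. If you work on another tissue or would need to obtain a dryer, first rinse adjacent sections from a few animals. Dry them conventionally, with and without a longer isopropanol soak, and photograph them before and after. If either treatment leaves your region of interest intact and gives good peptide images, use it. If both crack, try supercritical drying, and adopt it if cracking falls without loss of peptide signal or localization.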